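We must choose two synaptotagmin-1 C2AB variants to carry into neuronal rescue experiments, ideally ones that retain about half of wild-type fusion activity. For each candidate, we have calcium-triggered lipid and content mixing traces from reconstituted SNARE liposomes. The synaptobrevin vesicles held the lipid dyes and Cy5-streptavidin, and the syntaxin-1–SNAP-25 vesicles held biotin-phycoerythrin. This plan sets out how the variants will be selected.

The natural first move is to divide each plateau by the wild-type plateau. However, C2AB-stimulated amplitudes can shrink greatly when the probes trade populations, even with leakage blocked, and that effect need not cancel between variants.

We will therefore prepare reverse-labeled liposomes matched for size, lipid concentration, protein incorporation and probe spectra. Wild type and every variant will run in both orientations across independent preparations. Where orientations disagree beyond preparation variability, we will show both and assign no percentage of fusion activity, even from their average. Selection on that criterion requires agreeing, calibrated signals that include content mixing.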